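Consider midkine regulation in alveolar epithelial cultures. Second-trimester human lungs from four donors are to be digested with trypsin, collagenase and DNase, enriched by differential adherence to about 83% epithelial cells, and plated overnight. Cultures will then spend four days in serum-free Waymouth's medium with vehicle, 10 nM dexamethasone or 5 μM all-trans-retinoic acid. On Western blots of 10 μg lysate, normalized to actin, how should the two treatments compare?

I start from midkine being a retinoic acid-responsive gene, with a response element upstream of its promoter. Fetal lung epithelium has retinoid receptors, and 5 μM is ample, especially against a serum-free background. Glucocorticoids push fetal lung towards maturation and tend to suppress midkine, and 10 nM dexamethasone is enough to engage the receptor substantially.

I do wonder whether lysate could mislead, because midkine is secreted. However, it binds heparan sulfate avidly, so a useful share should remain with the cells, alongside newly made protein. A treatment would have to shift that partition considerably to reverse the comparison, and I see no particular reason to expect that.

The roughly 17% non-epithelial cells could also contribute, but four days without serum should limit fibroblast overgrowth. They might alter the size of the effect and limit its attribution to epithelium, but are unlikely to invert it.

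I therefore expect retinoic acid to give the strongest midkine band, at roughly 13 to 16 kDa, with an actin-normalized signal above vehicle. Dexamethasone should give clearly less than retinoic acid, probably modestly below vehicle. I am less certain of that suppression, since it depends on how much midkine the untreated cells make.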